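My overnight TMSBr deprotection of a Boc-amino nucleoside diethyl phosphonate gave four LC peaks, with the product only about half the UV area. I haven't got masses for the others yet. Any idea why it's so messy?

My best bet is HBr, which forms when TMSBr meets moisture or free hydroxyl groups and has plenty of time to do damage overnight. Without masses the order is tentative, but I'd consider these:

1. Partial Boc loss is likeliest, giving peaks 100 Da apart. If you want the free amine, finish with a brief, cold TFA treatment, testing a little first for nucleoside stability. If you need the Boc, buffer the reaction or reinstall it with Boc anhydride and aqueous bicarbonate.
2. Glycosidic cleavage releases the nucleobase, usually as an early peak with strong UV absorbance. Purine deoxynucleosides are especially vulnerable. Added base, a shorter reaction and a buffered quench all help.
3. Incomplete dealkylation leaves the monoethyl ester at 28 Da above product, or the diester at 56. Use more and fresher TMSBr, since OH and NH groups consume it.
4. The released ethyl bromide can alkylate the amine once Boc is lost, also adding 28 Da. Suspect this if that peak survives more TMSBr. After desalting, an N-ethyl methylene appears near 3.2 ppm, against 3.9 for the ester.

Run LC-MS in both polarities on a neutralised sample before changing anything. Boc and nucleobases also fall off in the source, so check that each mass belongs to a separate UV peak. Meanwhile, injecting the starting material and free nucleobase may identify two peaks.

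For the repeat, dry the substrate by coevaporation with anhydrous acetonitrile. Dissolve it at about 0.05 M in acetonitrile or dichloromethane under nitrogen, add 10 equivalents of 2,6-lutidine, then 6 to 8 of fresh TMSBr at 0 °C. Warm to room temperature and check buffered aliquots every couple of hours, stopping when the monoester is gone. Evaporate without heating and quench into cold 1 M triethylammonium bicarbonate, because water or methanol alone turns strongly acidic. If it is still messy, presilylate with 3 to 5 equivalents of BSTFA, which also scavenges water.

If you find N-ethylation, base alone could worsen it. Replace the lutidine with 3-mercaptopropyl silica and triethylamine (3 to 4 equivalents each, in acetonitrile) to trap ethyl bromide, and filter before evaporating. Test a little first, as this may not suit your nucleoside.

The current batch is probably worth rescuing. Neutralise it now, keep it cold and purify on C18 with a shallow acetonitrile gradient in 50 mM triethylammonium bicarbonate, saving any ethyl esters for retreatment.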